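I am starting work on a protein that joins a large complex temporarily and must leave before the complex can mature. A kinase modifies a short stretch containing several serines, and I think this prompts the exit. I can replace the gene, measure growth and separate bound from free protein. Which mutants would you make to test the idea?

Make partial alanine mutants and the complete one together, and assay them all. Extensive substitution may loosen the protein enough that it no longer needs phosphorylation to exit. A healthy complete mutant therefore cannot rule out your idea.

Pick a core using kinase preference, conservation and mapped phosphates. Mutate that core, overlapping pairs inside it, the core with one adjacent serine, and the noncore serines alone. Also make a glutamate version of the core. Without an obvious core, use the two halves and a middle group overlapping both.

Rank the strains by bound fraction, with wild type and any viable deletion as growth controls. Investigate the most strongly retained protein, however few changes it carries. Expect delayed maturation, relieved in the glutamate version if the mimic works.

Should the complete mutant grow better while accepting less phosphate from purified kinase, deplete the kinase in cells. Continued exit would support bypass. How often this happens is unknown, and redundant sites may reveal themselves only when all are removed.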